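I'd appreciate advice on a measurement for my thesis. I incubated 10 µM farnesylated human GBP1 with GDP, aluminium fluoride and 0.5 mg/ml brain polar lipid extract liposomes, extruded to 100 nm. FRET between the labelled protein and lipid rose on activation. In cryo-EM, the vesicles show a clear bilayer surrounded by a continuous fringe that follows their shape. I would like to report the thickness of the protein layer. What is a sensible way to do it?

You can measure that fringe directly as a coat. Its identity would be in doubt with Folch fraction I, where activated GBP1 mainly forms free discs and stacks. Extra phosphatidylserine or PI(4,5)P2 doesn't cure that, although 25% cholesterol does. You used polar extract, which supports stable coats. Experience varies among labs, so each batch deserves a binding check, and your matching FRET and images already provide it.

1. Confirm the calibrated pixel size, then select intact vesicles with sharp bilayers and no overlapping neighbours.

2. Draw several intensity profiles perpendicular to the membrane around each vesicle.

3. Measure from the outer leaflet to the outer edge of the protein density. Define that edge consistently, for example as the point where contrast falls halfway to background.

4. Average within each vesicle, so that heavily sampled vesicles don't dominate.

5. Report the mean and standard deviation, along with the numbers of vesicles and independent preparations.

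Expect a thickness near 28 nm. There is no reason to change your lipids or remake the sample.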